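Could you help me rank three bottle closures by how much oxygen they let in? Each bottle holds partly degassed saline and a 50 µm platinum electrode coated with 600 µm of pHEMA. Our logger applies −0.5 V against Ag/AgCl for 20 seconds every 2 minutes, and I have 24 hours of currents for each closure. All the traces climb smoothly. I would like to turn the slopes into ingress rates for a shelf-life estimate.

Repeat the runs before calculating ingress. Under thick pHEMA, pulsing every 2 minutes can inflate the current by roughly two thirds in a day, which looks like leakage. Letting oxygen diffuse back between readings does not ensure stability, so limit the total pulses.

Assume about 0.1% gain per pulse. A 3% tolerance then permits 30 pulses, so read hourly. That rate is provisional, so check it on at least three sensors in protein-free saline at constant oxygen and temperature. Avoid subtracting one baseline from your existing traces, because heavily pulsed sensors drift apart.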